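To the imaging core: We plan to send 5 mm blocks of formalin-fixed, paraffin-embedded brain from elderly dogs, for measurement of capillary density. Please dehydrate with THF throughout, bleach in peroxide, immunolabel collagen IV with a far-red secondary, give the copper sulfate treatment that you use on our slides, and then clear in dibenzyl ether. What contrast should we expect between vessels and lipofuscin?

Thank you for the details. Opacity is the common fear with blocks this large, but you have specified THF and so avoided the alcohol processing that can cause it.

Our hesitation is that you would be suppressing one source of light with a second, wanted source already beside it. Contrast improves only if the treatment favors the right one, and if both fade you may gain nothing.

In cleared human blocks, copper given after labeling can weaken the antibody signal as well as the pigment, despite its modest cost on slides. It probably acts on the bound dyes. Laboratories report mixed results, and for dog brain we can offer only a suspicion. Nor do we know that a far-red dye is spared. You may get dim lipofuscin and dim, broken-looking capillaries, with a density that reads too low.

We recommend giving the copper before the antibodies. After washing out the bleach, we would shake the blocks for three hours, protected from light, in 10 mM copper sulfate and 50 mM ammonium acetate at pH 5. They would then get two hour-long PBS washes and another overnight. In human tissue, the effect lasts through weeks of processing.

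Please send a spare block to divide among early copper, late copper and none, each with a no-primary control. We will hold the settings constant and measure background and background-subtracted vessel signal at surface and center, adopting early treatment if pigment falls while labeling holds.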